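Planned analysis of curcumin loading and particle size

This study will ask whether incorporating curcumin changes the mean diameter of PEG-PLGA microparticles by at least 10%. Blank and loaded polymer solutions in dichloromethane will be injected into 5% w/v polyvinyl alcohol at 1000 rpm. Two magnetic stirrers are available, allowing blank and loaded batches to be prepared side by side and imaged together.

The customary design gives each formulation its own stirrer and compares triplicates, but it cannot separate the drug from the equipment. Stirrers set alike can yield mean diameters differing by something like a third, even when replicates on each agree closely. How far this holds beyond one pair of models is an open question, as is the mechanism.

We will therefore assign one physical stirrer, bar, vessel and needle to the study. We will first make three independent blank batches, measure at least 200 particles in each, and require the batch means to agree well within 10%. Three loaded batches will follow. The loading effect will be the difference between the two groups' average diameters, judged against the scatter of batch means.

Should a replacement stirrer become necessary, we will make three blanks on each unit, recording actual bar speed and bath temperature. Results will be combined only if the gap between units and the batch scatter both fall well below 10%. Otherwise, we will complete both formulations on a single unit.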